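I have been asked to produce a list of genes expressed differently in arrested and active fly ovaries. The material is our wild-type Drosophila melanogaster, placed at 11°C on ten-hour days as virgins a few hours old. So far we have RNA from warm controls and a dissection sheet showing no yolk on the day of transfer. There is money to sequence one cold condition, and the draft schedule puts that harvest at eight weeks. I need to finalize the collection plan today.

My gene list will describe arrest only if the ovaries are arrested when I freeze them. At eight weeks, about half the females could be making yolk again despite the cold. Their larger ovaries would contribute disproportionately to pooled RNA and mask the differences I want. Harvesting after a week or two is no safer, because roughly half have yolk then too. The low point falls near week 3, probably after early yolk has been resorbed.

That timing rests on one laboratory's work, so I will let dissections decide which samples get sequenced.

1. I will set up enough females to score at weeks 0, 1, 2, 3, 4, 6 and 9, with four independent vials of ten per date. Extra vials will supply ovaries to freeze at weeks 2, 3 and 4.

2. I will call a female positive if even one chamber is at stage 8 or later, and note her most advanced stage and any degeneration. Dying chambers could affect the expression profile too.

3. To check my eye, I will score fresh virgins, which should have no yolk, and females given a week at 25°C, which should all have it.

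4. For each date I will calculate the positive fraction p among n females and its standard error, sqrt(p(1−p)/n). With forty females near 50%, the 95% margin is around 15 points before vial variation, so small dips should not sway me.

5. I will rewarm a spare group at week 3 and look for some mature eggs within a week, to confirm that the arrest is reversible.

6. I will sequence the harvest with the least yolk. If our minimum falls outside the frozen dates, I will collect again.

If only one harvest proves possible, I will take week 3 and report the yolk incidence in siblings alongside the gene list.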